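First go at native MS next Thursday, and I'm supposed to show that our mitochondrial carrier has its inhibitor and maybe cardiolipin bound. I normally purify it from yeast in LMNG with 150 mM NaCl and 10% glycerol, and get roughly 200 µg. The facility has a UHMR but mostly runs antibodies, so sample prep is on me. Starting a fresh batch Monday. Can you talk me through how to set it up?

I'd purify in DDM this time, if your carrier tolerates it, and exchange small portions into MS buffer on Thursday. LMNG exchanges slowly, and the energy needed to strip it can also remove your ligands.

1. Contact the facility now about static nanospray, coated capillaries and a few hours of tuning time.

2. From Monday, solubilise in 1% DDM and purify in about 0.02%, keeping your salt and glycerol. Avoid excessive washing, which removes cardiolipin. Keep inhibitor with most of the prep for stability, but reserve a drug-free control.

3. By Wednesday, aim for 10 to 20 µM protein, about 0.3 to 0.7 mg/mL for a 33 kDa carrier. Your yield allows roughly ten 30 µL aliquots. Concentrate sparingly, since micelles accumulate too, and rehearse one exchange to check for precipitation.

4. On Thursday, use one or two desalting spin columns to exchange into 200 mM ammonium acetate, pH 7 to 7.5, without NaCl or glycerol. Try both 0.017% DDM and 0.5% C8E4, about twice their CMCs. C8E4 comes off more easily but may unfold the carrier, so spray immediately.

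5. Load 2 to 3 µL at 5 to 10 µM protein, with 10 to 20 µM inhibitor and under 1% DMSO. Some tight inhibitors stay bound through purification and others don't, so omit this fresh dose only once a spectrum confirms yours does.

6. Start in positive mode at 1.2 to 1.5 kV, 200 to 250 °C and m/z 1,500 to 10,000. Raise in-source trapping or HCD gradually from 50 V towards 200 V, saving each step, and use the gentlest setting that resolves peaks.

7. Look for the inhibitor's mass shift against the control, plus steps of roughly 1,400 Da for cardiolipin, often up to three. An inactive analogue helps test specificity.

If the carrier needs LMNG, purify as usual and wash into DDM on the resin, expecting some carryover. Save an aliquot too: if the ligands fall off in flight, a thermal shift can support inhibitor binding, and lipid LC-MS can identify copurifying cardiolipin.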